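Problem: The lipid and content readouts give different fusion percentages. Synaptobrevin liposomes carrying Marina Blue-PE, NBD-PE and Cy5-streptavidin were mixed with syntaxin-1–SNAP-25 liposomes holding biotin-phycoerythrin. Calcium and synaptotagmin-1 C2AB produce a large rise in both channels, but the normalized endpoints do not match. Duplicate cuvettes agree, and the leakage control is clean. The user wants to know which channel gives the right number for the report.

Repeat the reaction with the labels reversed before trusting either channel. Under C2AB stimulation, both amplitudes can drop sharply when the lipid dyes and Cy5-streptavidin move to the syntaxin-1–SNAP-25 side. Duplicates and leakage controls cannot detect this.

1. Make the original and reversed pairs together, placing biotin-phycoerythrin in the synaptobrevin liposomes of the reversed pair. Load each content probe at 4 µM, because excess Cy5-streptavidin may widen the gap.
2. Rule out batch differences in protein incorporation, size, lipid concentration and probe spectra.
3. Record both pairs in parallel with 5 µM unlabeled streptavidin outside, leaving it out of the content detergent calibration. Repeat on new preparations.
4. Compare orientations within each channel and report both. If the difference exceeds batch scatter, quote no fusion percentage from that channel, including an averaged one. The weaker trace is not necessarily the correct one.

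Even when orientations agree, the channels need separate calibration. With 1.5 mol% of each dye, one round of fusion between equal-sized liposomes yields only about 15–20% of the detergent-normalized lipid signal.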